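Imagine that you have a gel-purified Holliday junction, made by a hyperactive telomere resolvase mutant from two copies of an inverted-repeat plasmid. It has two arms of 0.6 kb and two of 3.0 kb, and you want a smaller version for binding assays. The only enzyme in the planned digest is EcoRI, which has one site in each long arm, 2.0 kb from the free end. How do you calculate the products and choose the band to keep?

The products follow from where the enzyme cuts. T7 endonuclease I attacks the branch point, and it can cut junctions made by hyperactive TelA mutants mainly into single arms, so its digests call for predicting both single-arm and two-arm bands. EcoRI recognizes a sequence, and here that sequence lies far from the branch. An ordinary restriction map is therefore enough.

The starting molecule contains 2 × 0.6 + 2 × 3.0 = 7.2 kb. Each cut removes the outer 2.0 kb of a long arm, leaving 3.0 − 2.0 = 1.0 kb attached. Complete digestion thus releases two linear 2.0 kb fragments and a four-armed core containing 2 × 0.6 + 2 × 1.0 = 3.2 kb. The pieces add back to 7.2 kb.

The two linear fragments will run together at their true size. The core is larger and branched, so it will run behind them and cannot be sized accurately against a linear ladder. Digest to completion, run native agarose beside uncut junction, and recover the new band above the 2.0 kb fragments.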